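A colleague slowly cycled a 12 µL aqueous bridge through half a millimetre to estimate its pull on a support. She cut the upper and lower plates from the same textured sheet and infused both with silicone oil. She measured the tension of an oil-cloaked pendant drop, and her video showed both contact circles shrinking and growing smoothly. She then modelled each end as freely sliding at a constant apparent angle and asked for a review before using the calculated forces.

The usual approach is to treat any surface that oil reaches as slippery, and its flaw is that oil does not always form a continuous film. On a plain hydrophobic solid facing an infused plate, transferred oil may collect in a ridge that pins. That end then barely moves, and its angle sweeps roughly twice the dry range without plateaus. A constant-angle model would miss this.

Her plates, however, are both infused textures. Each retains its own lubricating film, so there is no plain solid on which that problem could develop. The smooth movement of both contact circles agrees with this. Her model is appropriate, and she should finish the calculation in the ordinary way.

1. Calibrate the video and extract the gap, the contact radii and the apparent angles, using the same baseline convention throughout.
2. Take a representative angle for each plate from the sliding portions of the cycle. A scatter of a degree or two is no reason to add a pinning model.
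3. Keep the cloaked tension γ she has already measured. Oil still coats the bridge, so the bare liquid's tension would overstate the force.
4. Solve for the profile at each gap with a volume of 12 µL, holding the angles constant and leaving both radii free. If she represents the oil explicitly, zero oil contact angles at both plates express complete lubrication.
5. Evaluate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) at the supported plate. R is its contact radius, θ is its apparent angle, and R₁ and R₂ are the signed principal curvature radii there. A negative value is a pull between the plates.
6. Compare the calculated profiles with the video, and check the force against a sensor if one is available.

Stretching and compression should give nearly the same curve. She can use the result for slow motion with no extra pinning correction.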